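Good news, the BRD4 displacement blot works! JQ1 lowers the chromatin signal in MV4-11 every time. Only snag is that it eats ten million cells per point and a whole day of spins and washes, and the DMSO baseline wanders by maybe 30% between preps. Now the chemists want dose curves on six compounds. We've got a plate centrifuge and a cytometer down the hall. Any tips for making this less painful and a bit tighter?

I'd move this to flow cytometry: extract unbound BRD4 with detergent, fix, and stain what remains. You'll need about 200,000 cells per well, and six curves become manageable in a day.

Treat in 96-well V-bottom plates for the time that works on your blot, keeping DMSO constant. Pellet, then extract for five minutes on ice in CSK buffer (10 mM PIPES pH 6.8, 100 mM NaCl, 300 mM sucrose, 3 mM magnesium chloride) with 0.2% Triton X-100 and protease inhibitors. Add formaldehyde directly to 2% for 15 minutes at room temperature, because spinning unfixed nuclei causes losses and clumps. Wash in PBS with 1% BSA at about 800 g, then stain with an immunofluorescence-validated BRD4 antibody for an hour, followed by fluorescent secondary and DAPI. Read median intensity in G1 singlets to reduce cell cycle variation.

First, pilot DMSO against 1 µM JQ1 at 100, 150 and 200 mM NaCl, including unextracted and secondary-only controls. Pick the salt giving the widest reproducible window. If both signals stay high, extract harder, and if both collapse, go gentler. Keep compound in any washes before extraction, since BRD4 can rebind quickly.

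For the curves, try ten threefold dilutions from 10 µM, in duplicate on three days. Scale each plate between its own DMSO and JQ1 controls, with about six wells of each spread around. Your baseline drift probably reflects extraction timing and pellet recovery, so use a multichannel and add fixative in the same order and rhythm as detergent. Consistent culture density helps too. An unextracted top-dose well for each compound will distinguish displacement from protein loss.

If the flow window stays poor, extract in plates and dot blot the released BRD4. NanoBRET is another good option if target engagement in transfected cells would satisfy the chemists. Either way, save your existing blot for confirming the best compounds at one or two doses.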